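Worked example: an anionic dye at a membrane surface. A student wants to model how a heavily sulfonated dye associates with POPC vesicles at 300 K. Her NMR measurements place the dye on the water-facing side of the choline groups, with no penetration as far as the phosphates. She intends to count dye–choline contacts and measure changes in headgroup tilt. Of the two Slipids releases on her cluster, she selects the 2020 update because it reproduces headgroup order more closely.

Her choice is sound, because parameters should be judged on the segments a solute touches. The update becomes a concern for molecules lodged near the POPC esters. It worsens upper sn-1 chain order and places both esters at one depth while leaving the area per lipid unchanged, so such work should start from the original release. This dye stays outside the phosphates, and neither measurement uses the esters as a reference. Better headgroup order is therefore the relevant advantage. She should run the update and calculate contacts and tilt as planned.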